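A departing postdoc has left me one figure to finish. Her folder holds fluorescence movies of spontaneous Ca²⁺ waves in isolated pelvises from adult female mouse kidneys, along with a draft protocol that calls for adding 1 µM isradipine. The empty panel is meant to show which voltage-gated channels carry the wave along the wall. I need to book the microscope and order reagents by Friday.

Suppose the waves vanish. Could I label the panel "L-type"? Isradipine also inhibits T-type channels, and the same dose of nicardipine may leave frequency and spread intact. That wouldn't clear L-type channels either, since this tissue expresses the relatively resistant Cav1.3.

So the order must include nicardipine and the selective T-type inhibitor TTA-A2. Each of the three drugs gets its own preparations, with vehicle run on the same clock. I'll use 1, 10 and 100 nM, then 1 and 10 µM, waiting ten minutes before each five-minute movie. Three mice per arm should give me a variance for planning.

For each animal I'll score wave rate and size at both ends, distance travelled, and wall motion, because a dark preparation can still contract.

The label then follows from the pattern. Submicromolar suppression by both dihydropyridines supports "L-type dependent". Suppression by isradipine without nicardipine earns only "isradipine-sensitive", even if TTA-A2 points to a T-type contribution. Neither explanation for that split has been tested directly, and naming a subtype would take cell-specific deletion or drug-insensitive mutants.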